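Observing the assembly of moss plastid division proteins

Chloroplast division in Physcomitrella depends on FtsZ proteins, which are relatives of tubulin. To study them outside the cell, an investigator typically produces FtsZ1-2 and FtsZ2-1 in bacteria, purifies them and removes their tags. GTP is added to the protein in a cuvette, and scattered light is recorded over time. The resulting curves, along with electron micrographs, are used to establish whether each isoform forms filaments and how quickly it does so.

Success depends chiefly on pH. It seems natural to imitate the stroma or borrow an Arabidopsis recipe, but these two recombinant proteins aggregate around neutrality. Extra KCl precipitates them too, and sodium suppresses their activity.

Keep them alkaline from the moment the cells are broken, using 25–50 mM glycine at pH 9.5 with 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Titrate with KOH, and supply 0.5 mM GDP while the tag is cleaved.

The assembly buffer is **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Bring 7.5 µM protein to 25 °C, introduce 5 mM GTP, and monitor scattering at 350 nm. A single isoform normally shows a lag, and lowering the pH to shorten it causes precipitation. Because aggregates also give a signal, verify by microscopy that filaments require GTP.

These conditions are workable, although they are not a proven optimum and the supporting evidence is slender. Check new constructs by centrifuging an aliquot and measuring the soluble protein. Rates inside a chloroplast may differ.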